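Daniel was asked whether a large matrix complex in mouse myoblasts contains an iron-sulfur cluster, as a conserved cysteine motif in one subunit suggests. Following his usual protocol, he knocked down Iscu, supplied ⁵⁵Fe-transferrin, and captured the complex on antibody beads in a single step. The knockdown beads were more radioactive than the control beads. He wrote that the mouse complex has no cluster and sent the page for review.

That conclusion could discard a real cluster. Cells lacking the core scaffold behave as if short of iron, take up more, and deposit it in mitochondria. The deposits probably come down with the beads. Since a true signal may be only about three times background, extra contamination can outweigh complete cluster loss. Daniel's result leaves the question open, and subtracting beads from a matched knockdown is not a validated repair.

He should repeat the experiment by removing the protein that holds the cluster, which should leave iron uptake alone.

1. Put an inducible tag on a subunit that supplies no ligands. Prepare a background line carrying the same tag on an unrelated mitochondria-targeted protein.
2. Use siRNA against the motif-bearing subunit and the ligating subunits of any other cluster in the particle, alongside non-targeting siRNA. Any cluster left behind will keep contributing counts.
3. Transfect twice, three days apart. Begin labeling on day three, induce the bait on day four, and harvest on day six.
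4. Measure lysate ⁵⁵Fe per milligram of protein. Continue only if the conditions are similar.
5. Divide bead counts by input protein. Specific binding should exceed the background line and fall toward it after subunit depletion.
6. Blot for bait and partners, because a complex that falls apart can also lose counts.
7. Complement with RNAi-resistant wild-type or cysteine-substituted subunit, and assess function and assembly. Interpret a failed rescue only when the mutant is expressed and the wild type works.

Success would support specific iron binding and a need for those cysteines. Naming the cluster type would require structural or spectroscopic work.

The evidence for both the bead artifact and this remedy is slim and comes from mitoribosomes, and other groups' findings are mixed. Daniel should check his myoblasts by comparing lysate iron and background-line beads with and without Iscu knockdown.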